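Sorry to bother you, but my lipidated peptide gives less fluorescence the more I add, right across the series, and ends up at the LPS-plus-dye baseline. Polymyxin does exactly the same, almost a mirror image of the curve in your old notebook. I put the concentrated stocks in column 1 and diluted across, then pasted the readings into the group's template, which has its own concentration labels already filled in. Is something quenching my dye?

Your concentration labels are almost certainly reversed, and the dye is probably fine. You put the highest concentration in column 1, and the template probably runs from low to high. That would explain why polymyxin is mirrored too, and why both curves end at the LPS-plus-dye baseline: those wells really contain the least compound. A quencher would have no reason to stop at exactly that level.

You can probably rescue this without another experiment:

1. Open the raw reader export and compare it with the template. If column 1 is the brightest and the template calls it the lowest concentration, you have your answer.
2. Save a copy and enter the concentrations from your own dilution record. Don't just flip the labels, because the template may also assume a different top concentration or dilution factor. Remember the dilution from adding LPS and dye.
3. Check that the formulas point to your actual blank and control wells, since those may be misplaced too.
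4. Replot and refit. Polymyxin should now rise with concentration and resemble the old curve, and your peptide's rising curve would indicate that it displaces the dye as well.

If the labels turn out to match your layout, check whether the plate went into the reader rotated by 180 degrees, or was rotated while you were pipetting. The positions of blanks or empty wells in the raw export should give that away.

Should the records leave any doubt, make a few fresh wells containing LPS and dye with no, low and high polymyxin, and do the same for your peptide. Add dye with and without the top peptide concentration, leaving out LPS, which tests quenching directly and is a useful control to have anyway.

Keep the raw file untouched and note the correction in your notebook. It's an easy slip with a prefilled template, so adding a line saying which column is highest would help the next person too.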